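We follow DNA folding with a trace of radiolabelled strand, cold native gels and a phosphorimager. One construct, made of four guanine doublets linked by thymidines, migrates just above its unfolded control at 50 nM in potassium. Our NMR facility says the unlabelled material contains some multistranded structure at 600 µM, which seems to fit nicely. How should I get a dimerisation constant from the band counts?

First establish that the band is a dimer. Two-tetrad monomers can migrate behind unfolded strands through loop topology alone, and your NMR sample is roughly ten thousand times more concentrated. Because [dimer]/[monomer] equals the association constant times [free monomer], its multimers may vanish at 50 nM. Request separate tenfold DNA and potassium dilutions. Imino peaks that grow proportionally, include several above 12.0 ppm and disappear immediately in D2O indicate monomer. Also test dilute material for melting hysteresis, a sign of multimers. Match the end chemistry, since labelling may alter folding.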